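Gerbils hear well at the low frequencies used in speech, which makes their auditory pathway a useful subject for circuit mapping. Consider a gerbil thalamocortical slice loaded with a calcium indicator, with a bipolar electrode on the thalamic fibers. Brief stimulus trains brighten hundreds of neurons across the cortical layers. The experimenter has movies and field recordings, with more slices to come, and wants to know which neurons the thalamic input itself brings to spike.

Most of these neurons probably fire during UP states, which are recurrent network bursts. Calcium signals are too slow to distinguish such firing from direct responses. Reducing the current is a poor remedy, because UP states often begin at lower currents than short-latency spikes do. By the time the bursts stop, most direct responders have stopped too. The input must stay strong while the network is suppressed.

1. Center the image on the largest early layer 4 field response. Monitor layer 5 throughout for the sustained multiunit activity (0.5–3 kHz) that marks UP states.
2. In normal artificial cerebrospinal fluid (ACSF), increase the current until four pulses at 40 Hz evoke UP states on consecutive trials. Image this reference.
3. Change to high-divalent ACSF, with about 4 mM CaCl₂ and 4.2 mM MgCl₂ and no phosphate or sulfate.
4. Verify that the same current now evokes no UP states but an unchanged early field potential. This is the decisive test. If bursts persist, reduce the current and retest both solutions.
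5. Average at least nine burst-free trials in high divalents. Count cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms.
6. Wash out and confirm that the reference response returns.

Expect a sparse map, particularly in layers 2/3. To test whether responses are monosynaptic, patch some cells and look for spike latencies below 10 ms with jitter below 1 ms. Measure detection sensitivity with cell-attached recordings, and finish with CNQX plus APV to reveal antidromic cells. High divalents raise spike threshold, so some direct targets may be missed.

The order of thresholds rests on limited evidence from mice, so run an intensity series in the gerbil. If reliable, pulse-locked spikes appear well below the UP-state threshold, normal ACSF may suffice.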